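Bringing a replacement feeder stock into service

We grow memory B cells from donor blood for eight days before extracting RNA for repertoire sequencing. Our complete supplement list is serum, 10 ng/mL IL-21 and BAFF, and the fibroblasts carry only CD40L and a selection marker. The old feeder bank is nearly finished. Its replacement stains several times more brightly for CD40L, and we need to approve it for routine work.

Most people would run the new stock beside the old one with the recipe unchanged, and that is the right procedure here. Brighter feeders are a concern in IL-21 cultures that also contain IL-4, whose cost in survival they deepen. Our medium and feeders provide no IL-4, so a normal acceptance check is enough.

1. Plate both stocks at our usual density, because a difference in feeder number could change yield by itself.
2. Split each of several donors' B cells between the stocks in replicate wells. This keeps donor differences out of the comparison.
3. Feed both sets with the current medium on the current schedule, so that the check reflects routine use.
4. On day eight, measure viability and absolute live CD19-positive counts, since percentages alone cannot show whether there is enough material for RNA extraction.
5. Approve the replacement if it meets our usual yield and viability limits. Its extra CD40L is not expected to harm survival in this medium, so there is no need to sort out a dimmer subline.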